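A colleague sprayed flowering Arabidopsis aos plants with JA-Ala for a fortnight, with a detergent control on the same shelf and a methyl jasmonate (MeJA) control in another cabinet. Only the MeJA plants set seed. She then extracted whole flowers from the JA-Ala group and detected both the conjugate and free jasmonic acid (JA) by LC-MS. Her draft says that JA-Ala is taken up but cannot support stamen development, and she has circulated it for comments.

Data like these can arise whether or not a conjugate is active. MeJA sprays rescue reliably, free JA works poorly, and even the true hormone, JA-Ile, essentially fails. Polar, nonvolatile compounds probably miss the anthers while these are responsive inside closed buds. Whole-flower extracts pool all tissues and any surface residue, so flowers can contain metabolites, even normal amounts of JA-Ile, and remain sterile.

The claim therefore depends on showing that identically delivered JA-Ile rescues. I recommend the following work.

1. Spray at least six aos plants per group daily for two weeks with 0.1% Tween-20 vehicle, 440 µM MeJA or 500 µM JA-Ile. Keep MeJA in its own cabinet, and troubleshoot if it fails.
2. Expect JA-Ile to fail, and then change the route or readout. Dipping or going to 1 mM is unlikely to be enough. Application inside buds and COI1–JAZ binding with several JAZ proteins are sensible but unvalidated alternatives.
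3. After JA-Ile rescues reproducibly, give JA-Ala in the same way beside all three controls.
4. Include aos gh3.10 jar1, because plain aos can make JA-Ile from released JA. Confirm by LC-MS that the triple mutant makes none detectably, defining background with extraction blanks and untreated aos.
5. Report responding plants and siliques per plant, discounting stray siliques that do not recur.

If JA-Ile works and JA-Ala does not, JA-Ala is less active or less well delivered. Rescue confined to aos suggests conversion to JA-Ile. Rescue of the triple mutant is probably independent of JA-Ile, though another metabolite could be responsible, and MeJA itself can rescue it weakly.

The delivery barrier is inferred from limited evidence, and the pilot will show whether her formulation does better. For now, the draft should call the activity of JA-Ala unresolved.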